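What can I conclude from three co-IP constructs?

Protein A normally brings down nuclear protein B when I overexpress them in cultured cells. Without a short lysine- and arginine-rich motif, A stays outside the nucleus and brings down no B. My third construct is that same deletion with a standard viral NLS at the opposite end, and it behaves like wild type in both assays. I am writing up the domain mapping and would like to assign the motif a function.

The signal you added is a short basic motif, just like the one you removed. Your third construct may therefore have replaced a binding element while also restoring import. Putting it at the opposite end is no protection, since a flexible chain can bring distant segments to the same surface. With these data, report the motif's binding role as unresolved.

Changing the entire motif to alanines won't help, because that destroys import and requires the same rescue. You need a mutant that enters the nucleus using its native motif.

1. Match the motif to the four-residue core of the classical monopartite NLS. The basic residues in positions one, two and four are what importin mainly needs, while position three can vary. For a bipartite or nonclassical signal, you must first identify which positions import can spare.
2. Substitute position three only, in otherwise intact A with no extra NLS. Prepare an alanine mutant and a less drastic one. A nuclear paralog that binds B poorly is a good source for the second residue.
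3. Verify by microscopy that each mutant is nuclear. Then compare recovery of B with wild type and the deletion in the same experiment.
4. If you have such a paralog, turn its own NLS into A's motif, check that its localization is unaltered, and look for improved co-IP. Test all candidate sites, since a nearby folded domain can obstruct one. Improvement is supportive, but its absence tells you little.

The decisive outcome is a point mutant that sits in the nucleus yet loses B. That implicates the motif beyond import regardless of the rescue. If the mutants keep B, you know only that position three accepts those changes, as the basic residues could serve both functions.

The evidence behind this caution is narrow, and substitution by the added NLS has not been demonstrated, so let your own mutants decide. These co-IPs also cannot establish direct contact or importance in the native organism.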